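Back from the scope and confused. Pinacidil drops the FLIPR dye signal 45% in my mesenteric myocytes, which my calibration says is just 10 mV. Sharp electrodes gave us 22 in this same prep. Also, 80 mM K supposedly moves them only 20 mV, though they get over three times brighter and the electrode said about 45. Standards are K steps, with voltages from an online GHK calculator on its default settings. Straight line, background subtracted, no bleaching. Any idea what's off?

The voltages assigned to your standards are the likely culprit. Both answers are low by the same factor, about 2.2, which points to a compressed voltage axis. Calculator defaults often describe a squid axon or generic neuron, and overstated sodium and chloride terms flatten the predicted response to potassium, however good the fit looks.

The dye itself looks fine. A fall to 0.55 of baseline over 22 mV and a rise to just over threefold across 45 mV both work out at roughly an e-fold change per 38 mV. Dividing 25.4 mV by that gives an apparent charge of magnitude 0.67, within the expected 0.6 to 0.7 at room temperature. Your calibration implies about 1.5, and 1 or more suggests compression.

Replot today's data as ln(F/F0) against your electrode values, since the response is exponential. For now, the change in mV is about 38 times ln(F/F0). Then test it by impaling cells at two intermediate steps, say 20 and 40 mM K, under your imaging conditions. Keep pinacidil as the hyperpolarised anchor, since raising K only covers the other direction, and confirm that 10 µM glibenclamide reverses it.

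Entering your real solutions and temperature will improve the GHK estimate, but the permeabilities remain guesses. If electrode time is scarce, regress ln(F/F0) on ln(K) above 10 mM, allowing an intercept. If potassium dominates, that slope should match your 0.67. If it is well below 0.6, using it may overestimate changes, so calibrate with gramicidin and graded replacement of sodium by NMDG instead. Swap K for Na to keep osmolarity constant, keep dye in every solution, and watch for contraction, which changes brightness by itself.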